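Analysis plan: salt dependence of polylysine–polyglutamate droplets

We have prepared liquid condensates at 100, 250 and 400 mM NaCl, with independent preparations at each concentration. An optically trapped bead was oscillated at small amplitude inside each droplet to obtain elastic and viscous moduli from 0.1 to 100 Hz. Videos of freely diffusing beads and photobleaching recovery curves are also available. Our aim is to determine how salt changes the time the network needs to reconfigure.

1. We will fit G′ and G″ jointly to two Maxwell modes and take the slower time, τ₁, as the outcome:

   G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

   G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

   Here i is 0 or 1, and ω = 2πf. The inverse crossover frequency is unsuitable because it lies nearer the fast conformational time τ₀ once the viscosity ratio η₀/η₁ passes roughly 0.25. It can then be severalfold to more than tenfold too short. If salt shifts that ratio, the conditions could appear in the wrong order.

2. Parameters will be shared and nonnegative, with τ₀ < τ₁. We will minimize squared logarithmic residuals from several starting guesses, including for sweeps that never cross.

3. Residual plots and an information criterion will decide whether something simpler suffices. If τ₀ is indistinguishable from zero, we will fix it there, leaving η₀ω in G″. We will use one mode where adequate.

4. Intervals will come from bootstrapping over preparations, since the standard error of τ₁ can approach 50%. If τ₁ is poorly constrained or 1/τ₁ falls below the measured range, we will collect lower frequencies.

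5. We will check η₀ + η₁ against low-frequency G″/ω and, approximately, the viscosity from the bead videos. Disagreement with photobleaching alone will not disqualify a fit, because binding can limit recovery. Salt should shorten τ₁, so the opposite trend will prompt a review.

6. We will tabulate τ₁, τ₀ and η₀/η₁ and rank conditions by τ₁, leaving differences within uncertainty unresolved. The report will state that the molecular meaning of each mode is inferred. Samples that gel, age rapidly or show power-law spectra will not be assigned a single time.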